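If I made nanoemulsions, I'd assume that dimmer cells had taken up fewer labelled droplets. But I read that loading the droplets with curcumin lowers the fluorescence of their tracer, DiD, by some unexplained route. Equal uptake could then look unequal.

My other reading concerns gut organoids, where bright calcein staining supposedly means little dye is pumped out. Those from microbe-colonized animals can be brighter despite more pump in the tissue, possibly because they activate the dye faster. Both comparisons trust a conversion into light that the treatment may not leave alone.

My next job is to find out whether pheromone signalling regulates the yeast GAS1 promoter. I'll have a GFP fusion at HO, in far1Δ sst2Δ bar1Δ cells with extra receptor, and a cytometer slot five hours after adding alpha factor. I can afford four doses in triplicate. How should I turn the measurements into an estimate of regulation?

My conversion runs from promoter activity to GFP per cell, and alpha factor could disturb it as the drug or microbes do theirs. Indeed, such strains are known to gain around three- to fourfold in reporter with any promoter, even lacking Far1. I could invent induction or miss repression. Neither a dose curve nor a STE12 deletion would warn me, since the general gain depends on dose and Ste12 too.

The chemists can switch dyes, but my extra protein is real, so switching reporters is unlikely to help. I'll measure the gain instead, with PGK1 and TDH3 fusions at HO at every dose. After subtracting fluorescence from similarly treated reporter-free cells, I'll divide by side scatter and see whether the controls flatten to about one. If they do and GAS1 clearly departs from them, I'll check its mRNA.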